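A faint band on a blot can make the bacterial shell proteins CcmK3 and CcmK4 look like reluctant partners. They associate well, but tagging both at the C-terminus hides much of it. One tagged protein is probably cleaved, and the rest of the loss is unexplained. In any field, a weak signal from a tagged molecule may describe the tagging.

Users bring us questions like this one.

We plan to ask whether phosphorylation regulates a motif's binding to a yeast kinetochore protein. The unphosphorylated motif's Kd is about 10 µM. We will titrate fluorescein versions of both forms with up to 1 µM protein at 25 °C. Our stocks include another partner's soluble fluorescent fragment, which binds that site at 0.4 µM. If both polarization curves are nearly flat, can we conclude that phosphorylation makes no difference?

You would be comparing two modified substitutes, and a modification that suppresses both signals erases any difference between them. Your dye corresponds to the shell proteins' tags, and your flat curves to the faint band. Labelling can make a soluble peptide insoluble, although the evidence is narrow and the reason unknown. Moreover, even an unaffected tracer would be only 9% bound, so complete loss of binding on phosphorylation would barely show. You could wrongly dismiss a real switch.

Moving the tags helps the shell proteins, but moving your dye cannot be expected to cure weak binding. Make the tighter partner your tracer and order both forms of your motif unlabelled. Use 0.1 µM tracer and protein at its measured Kd plus 0.05 µM. Titrate the unphosphorylated motif to about 200 µM, requiring displacement toward free-tracer polarization. Then repeat with the phosphorylated form, and compare affinities from full competitive fits.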